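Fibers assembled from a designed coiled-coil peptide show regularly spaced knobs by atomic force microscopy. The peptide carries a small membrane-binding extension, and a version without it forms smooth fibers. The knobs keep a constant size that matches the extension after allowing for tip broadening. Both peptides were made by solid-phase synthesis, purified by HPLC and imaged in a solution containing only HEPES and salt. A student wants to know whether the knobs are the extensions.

**What could a hasty assignment get wrong?** It could mistake bound lipid for a domain. Membrane-binding proteins purified from cells may retain lipid, which shares its binding site's spacing and vanishes when that site is deleted.

**Could that have happened here?** No. These peptides were chemically synthesized and never met cells, membranes or detergent, so lipid testing is unnecessary.

**What should the student conclude?** The usual reading stands. The knobs have the expected size and depend on the extension, so the student should assign them to it.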